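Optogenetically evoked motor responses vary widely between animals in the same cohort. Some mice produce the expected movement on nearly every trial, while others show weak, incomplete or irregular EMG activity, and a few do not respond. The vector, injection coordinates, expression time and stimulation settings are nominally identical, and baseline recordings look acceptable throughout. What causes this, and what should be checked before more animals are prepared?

The most likely cause is variation in how many of the right neurons both express opsin and receive enough light. Identical coordinates can still leave injections or fibers a few hundred micrometers apart. Next come differences in light delivery, then animal state, especially anesthetic depth or arousal, and finally EMG electrode placement.

Start with the existing animals. Measure patch cord output, clean the ferrules, and run a power series, such as 1, 2, 5, 10 and 15 mW, under matched conditions with video. A normal response at higher power suggests marginal illumination or expression, while a consistently wrong movement usually suggests off-target recruitment. Fluctuation within a session points to state. Clear movement with poor EMG implicates the electrodes, which you can confirm during a natural or reflex movement, since a quiet baseline proves little.

Then section good, weak and nonresponding animals, mapping expression on each side and fiber tips blind to outcome, and measure transmission through the recovered implants. Misplacement calls for better skull leveling or revised coordinates, checked with dye. Sparse expression calls for checking genotype, pipette delivery and the aliquot's freeze-thaw history. If you're evoking swallows from the postinspiratory complex under anesthesia, sparse, uneven expression may itself reverse the order of muscle peaks, so compare with water swallows and score reversed responses separately. Sorting outcomes by surgeon and surgery date often exposes the culprit.

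If anatomy and light both check out, set stimulation relative to each animal's threshold. Pilot any correction in three or four mice before committing another cohort.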